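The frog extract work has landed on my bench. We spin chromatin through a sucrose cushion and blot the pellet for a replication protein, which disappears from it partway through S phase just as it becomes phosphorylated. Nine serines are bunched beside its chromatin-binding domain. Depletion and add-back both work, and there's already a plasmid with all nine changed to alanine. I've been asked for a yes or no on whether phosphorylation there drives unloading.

A quick "no" from that plasmid could be false. Nine alanines might weaken the protein's hold until it unloads without any phosphate, leaving perfectly ordinary blots. I'll therefore purify smaller mutants at the same time, starting with just the conserved kinase-motif serines and overlapping pairs among them. All go into one extract batch beside wild type and 9A, and I'll chase whichever persists most in the pellet. This escape route has little direct evidence behind it, so if a subset sticks and 9A doesn't, I'll compare how readily salt extracts them.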